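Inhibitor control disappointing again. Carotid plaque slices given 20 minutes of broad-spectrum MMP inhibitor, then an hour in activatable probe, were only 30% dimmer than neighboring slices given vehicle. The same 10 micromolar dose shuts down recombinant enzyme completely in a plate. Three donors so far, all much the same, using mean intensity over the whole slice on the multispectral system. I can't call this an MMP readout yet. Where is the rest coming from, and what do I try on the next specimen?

My best bet is that much of the remainder is background. Plaque elastin, collagen and ceroid autofluoresce, and intact probe glows a little. A whole-slice mean includes both, so a 30% drop could hide nearly complete inhibition of the actual cleavage.

These are the causes I'd consider, in order:

- Background is inflating both groups. Image each slice before probe and immediately after adding it, unmix against untreated plaque and cleaved probe, and compare the subsequent rise. If you image without washing, try intact probe as its own component, since its spectrum can be shifted. Record it on an inhibited slice immediately after addition, and cleaved probe on a vehicle slice at its peak, subtracting autofluorescence from both. Your probe may not shift, so keep both only if their shapes differ by more than replicates do.
- The inhibitor isn't reaching the enzyme. Lipid and protein soak up drug, and 20 minutes is short for diffusion. Preincubate for an hour, use slices of 1 mm or less, and keep inhibitor in with the probe, since reversible ones wash out.
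- Other proteases are cutting the probe. Plaque is rich in cathepsins and serine proteases. Add E-64 and AEBSF, and hold the pH at 7.4 to limit cathepsin activity.

On the next specimen, run adjacent slices, in duplicate if possible, with no probe, vehicle, 10 micromolar inhibitor, 50 micromolar inhibitor, and 50 plus 10 micromolar E-64 and 1 mM AEBSF. Match the solvent, include a probe-only well, and image every 10 minutes at 37 degrees.

If inhibited slices are bright but flat, it was background. If the higher dose flattens the rise, suspect delivery, and if only the cocktail does, other proteases are contributing. A spare slice in 10 mM EDTA makes a useful cross-check, as a rise that survives it is unlikely to be MMP.

Before that, reopen your three donors' images and compare cap, shoulder and core separately, since averaging can bury strongly inhibited hot spots.

If most of the rise still persists, report only the inhibitor-sensitive component, supported by zymography or immunostaining, or change substrate. Many broad-spectrum inhibitors also block ADAMs, so naming a particular MMP will take a selective one.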